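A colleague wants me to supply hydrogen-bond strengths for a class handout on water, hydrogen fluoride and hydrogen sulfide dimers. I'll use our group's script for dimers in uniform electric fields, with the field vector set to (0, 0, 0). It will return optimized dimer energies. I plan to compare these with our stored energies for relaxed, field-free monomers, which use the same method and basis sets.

The field vector is zero, so the stored monomers already match the dimers' conditions. With a field switched on, I would need to reoptimize them in it, or their own stabilization by the field would be counted as binding. Here there is no such stabilization to remove, and the level of theory matches too. I'll use the stored values, calculate D = 2E_monomer(0) − E_dimer(0) for each substance, and put those three binding energies in the handout.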